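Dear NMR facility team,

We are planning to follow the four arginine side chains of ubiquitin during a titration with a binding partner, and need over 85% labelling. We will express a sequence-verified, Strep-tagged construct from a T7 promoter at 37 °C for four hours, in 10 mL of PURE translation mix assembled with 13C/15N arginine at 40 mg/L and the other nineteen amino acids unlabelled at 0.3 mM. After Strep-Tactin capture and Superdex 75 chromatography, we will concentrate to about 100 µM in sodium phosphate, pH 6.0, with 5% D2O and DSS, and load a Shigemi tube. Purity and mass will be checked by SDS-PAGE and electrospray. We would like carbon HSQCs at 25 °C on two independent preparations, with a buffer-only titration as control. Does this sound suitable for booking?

The first thing to compare is the arginine supplied with the arginine consumed. At 40 mg/L we have roughly 0.2 mM, or about 2 µmol in 10 mL. A rough PURE yield of 0.1 to 0.2 mg/mL corresponds to 10 to 20 µM of tagged ubiquitin. With four arginines per chain, we use 40 to 80 µM, so the label should last. Even leucine, at nine per chain, stays within its 0.3 mM supply.

Could unlabelled arginine dilute it below 85%? That would take about 35 to 40 µM of competing amino acid. PURE is assembled from purified components, so it lacks an extract's amino acid pool and nearly all its metabolism. Arginine arriving on charged tRNA should contribute a few micromolar at most, and scrambling should be slight. Electrospray will test this directly, since full labelling adds about 40 Da, in readily resolved steps of 10 Da.

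For the sample, a Shigemi tube needs roughly 300 µL, which at 100 µM is 30 nmol, or about 0.3 mg. We expect 1 to 2 mg before purification, so losing half still leaves enough. Translation may slow before four hours, but our yield estimate already allows for that.

In the spectrum, carbon-bound protons avoid the solvent exchange that weakens guanidinium signals. Natural-abundance carbon gives about 1% of the labelled intensity per site, so background from ubiquitin or a few equivalents of partner should be modest. The four delta methylenes may partly overlap, especially those in the flexible tail, but the beta and gamma positions offer further probes, and the first spectrum will show what separates. A protein this small at 100 µM should give adequate signal, and the buffer titration accounts for dilution.

This sounds suitable for booking, and I would go ahead as planned. I am confident that the risk of insufficient labelling is low, and reasonably confident about quantity, which depends more on how well your construct translates.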